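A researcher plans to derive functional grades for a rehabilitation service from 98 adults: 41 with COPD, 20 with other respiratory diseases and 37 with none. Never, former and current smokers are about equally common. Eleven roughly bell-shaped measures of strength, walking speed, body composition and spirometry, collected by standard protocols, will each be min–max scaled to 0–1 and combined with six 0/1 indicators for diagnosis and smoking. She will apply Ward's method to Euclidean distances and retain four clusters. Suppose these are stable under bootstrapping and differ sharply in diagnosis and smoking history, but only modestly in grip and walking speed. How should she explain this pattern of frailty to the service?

She should not present these clusters as frailty grades, because they mainly reproduce the diagnosis and smoking categories she entered.

A bell-shaped measure scaled to 0–1 has an SD of roughly 0.2, so all eleven together contribute about 0.9 to a typical squared distance between two people. A single mismatch in diagnosis or smoking flips two indicators and adds 2. Ward's method will therefore split chiefly on those labels, and bootstrapping will faithfully recover the same splits. The modest grip and walking differences say little about how widely frailty varies.

She should recluster on the standardised functional measures alone, compare diagnosis and smoking afterwards, and validate any grades against outcomes such as falls.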